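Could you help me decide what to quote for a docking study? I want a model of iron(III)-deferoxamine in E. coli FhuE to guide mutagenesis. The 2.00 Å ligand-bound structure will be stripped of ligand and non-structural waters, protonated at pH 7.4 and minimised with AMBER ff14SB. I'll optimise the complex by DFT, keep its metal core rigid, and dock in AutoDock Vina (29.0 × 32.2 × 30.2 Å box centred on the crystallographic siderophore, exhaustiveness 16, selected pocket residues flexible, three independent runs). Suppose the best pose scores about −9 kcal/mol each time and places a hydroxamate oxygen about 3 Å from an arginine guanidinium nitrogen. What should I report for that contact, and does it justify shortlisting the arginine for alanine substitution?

The value of this contact depends mainly on whether the pose is credible, so sampling is the first concern. The box is about 28,000 Å³, which is fairly large for Vina, and flexible side chains add degrees of freedom. However, it is centred on a known siderophore site, much of it is occupied by protein, and the rigid metal core removes most of the ligand's flexibility. A serious sampling failure would usually produce different poses in independent runs. Exhaustiveness 16 is therefore reasonable, provided the three best poses superimpose as well as scoring alike. Redocking the crystallographic siderophore to within about 2 Å is an inexpensive confirmation.

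The second concern is that Vina treats metal complexes crudely and has no explicit electrostatic term. That would matter greatly if the aim were to predict affinity or iron coordination. Here the coordination geometry comes from DFT, and the pocket is already shaped around a related hydroxamate complex. Coordinated hydroxamate oxygens can still accept hydrogen bonds, guanidinium is a good donor, and 3 Å is a normal separation between them. These limitations restrict the precision of the claim, but are unlikely to make the arginine a poor candidate.

The contact should be reported as a predicted hydrogen bond between the numbered arginine's guanidinium nitrogen and the specified hydroxamate oxygen, with an N···O distance of about 3.0 Å, assuming a sensible donor angle. The report should state whether that side chain was flexible and whether the crystallographic ligand makes an equivalent contact. The −9 kcal/mol value should be quoted as the Vina score for the whole pose, since it is neither a measured affinity nor the energy of this contact. On that basis, shortlisting the arginine for alanine substitution is justified, with mutant expression in the outer membrane checked alongside binding or uptake.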